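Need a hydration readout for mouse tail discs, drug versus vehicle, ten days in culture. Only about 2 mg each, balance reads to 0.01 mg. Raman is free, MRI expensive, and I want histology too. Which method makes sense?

Use wet and dry weights, with neighbouring discs for histology. A 2 mg disc should dry to about 0.6 mg, so your balance gives water content to roughly one percentage point.

1. Take five discs per tail, one for weighing and one for histology in each treatment, plus one to trim, weigh and dry on day 0. Rotate levels between groups and start with six to eight mice, counting each mouse as one replicate.
2. On day ten, trim bone from the weighing discs without piercing the nucleus. Fix the histology discs with bone attached.
3. Blot identically and weigh immediately in small, preweighed foil packets, folded shut because evaporation is your main error.
4. Open and freeze-dry overnight, or dry at 60 °C to constant weight, usually 24 to 48 hours. Bring to room temperature in a desiccator and reweigh.
5. Divide the weight lost by the wet weight. Keep the dried tissue for a GAG assay, which may explain any difference.

Practise on five spare discs first, and pool two or three per weighing if the scatter rivals your expected effect.

Compare both groups with day 0. The outer annulus can swell in culture, so treated discs that are drier than vehicle discs may still be near their native water content. This swelling varies between setups and may not show in whole mouse discs, so check whether your vehicle group actually gains water.

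Raman is better if you need hydration and histology from the same disc, but its water-to-protein ratio is relative and mostly samples the outer annulus. MRI is only worth paying for to follow the nucleus over time.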